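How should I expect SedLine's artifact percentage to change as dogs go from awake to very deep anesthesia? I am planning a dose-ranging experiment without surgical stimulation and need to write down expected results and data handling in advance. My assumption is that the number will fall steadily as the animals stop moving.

Expect moderate artifact awake and almost none while anesthetic EEG remains continuous. Beyond that, your assumption may fail, because the monitor sometimes treats heavily suppressed EEG as artifact in a perfectly still dog.

At maximal suppression, the average can climb well past its awake value with sevoflurane, yet stay beneath it with isoflurane or propofol. The reason is unknown and the evidence is limited, so pilot your own protocol. A small artifact percentage never establishes that suppression is absent.

Save the raw waveform alongside suppression ratio, muscle activity and artifact, and examine them dog by dog before judging depth. Active muscles suggest motion, while poor impedance suggests faulty contact. If neither is present and the trace is almost flat, suspect suppression and check the dose and blood pressure. You can test this by seeing whether the flags subside when continuous EEG returns with the electrodes undisturbed.

Above all, avoid automatic rejection by artifact percentage, which could discard your deepest data. State how much each condition loses, and show the results with and without rejection.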